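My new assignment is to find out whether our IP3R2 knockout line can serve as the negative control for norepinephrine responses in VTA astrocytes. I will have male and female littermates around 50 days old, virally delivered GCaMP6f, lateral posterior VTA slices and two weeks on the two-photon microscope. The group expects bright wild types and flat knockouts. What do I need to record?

A quick yes-or-no score could make it look as though the deletion does almost nothing. Norepinephrine can activate about nine in ten knockout somata here, against nearly all wild-type ones. The real difference is that wild types mostly oscillate strongly, while knockouts hold a rise about a third as high, with around half the area in the first minute. Simply assuming that they are flat would be wrong too.

My first sessions go to wild types, because results vary among labs for unknown reasons, and some preparations show no obvious somatic response even at 40 μM. If mine are like that, I will check the setup on hippocampal slices and infer nothing from quiet VTA knockouts.

Once wild types respond, both genotypes get identical handling:

1. I will choose somata at 820 nm. Fluorescence there does not depend on calcium, so I will not favor active cells.
2. I will switch to 920 nm, collect three two-minute baselines in 1 μM TTX, and wash in 10 μM norepinephrine for three minutes.
3. I will compute ΔF/F0 = (F − F0)/F0 with F0 taken before the drug. A sliding baseline could follow the knockout plateau and remove it.
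4. I will set onset where the whole field rises more than two standard deviations above its baseline mean.
5. During the following minute, I will call a soma responsive if it exceeds its own baseline mean by four standard deviations.
6. For those cells, I will compare maximum amplitude, area and trace shape. This is the comparison that answers the question. I will omit peak frequency, since knockout peaks cannot be told apart reliably.

I will tell the group to plan on this line as a partial loss of signaling, and not to use it as a silent control.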